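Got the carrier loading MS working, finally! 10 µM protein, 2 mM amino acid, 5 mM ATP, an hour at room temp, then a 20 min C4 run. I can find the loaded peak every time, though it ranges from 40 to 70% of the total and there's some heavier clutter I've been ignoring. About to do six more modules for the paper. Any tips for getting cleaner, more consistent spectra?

Identify that heavier clutter before doing the other six, because any loaded protein hiding in it will skew your percentages. Run a no-ATP control and compare mass shifts.

1. Salt adducts are likeliest (+22 or +38 Da, or +98 for phosphate or sulfate). Desalt, divert the first few minutes to waste and raise the declustering voltage modestly.
2. ATP-dependent peaks at holo plus multiples of the residue mass (amino acid minus 18.01 Da) suggest extra residues, which some modules attach when substrate is in excess. Yours is at 200 equivalents, so if you see these, try about two (20 µM each of amino acid and ATP) and check that single loading takes over.
3. Peaks at +178 or +258 Da in both samples suggest His-tag gluconoylation. Cleave the tag or count them with their parent species.
4. An ATP-dependent +329 Da suggests adenylylation. Shorten the incubation and try 1 to 2 mM ATP.

For consistency, first check for leftover apo protein, 340 Da below holo. If present, pretreat with 1 µM Sfp, 100 µM CoA and 10 mM MgCl2 for an hour. Thioester hydrolysis in the queue is the other main suspect, so load at pH 7 to 7.5, use TCEP instead of DTT, quench to 1% formic acid and hold at 4 °C. Reinjecting one vial at the end will reveal any loss.

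Run a 5, 15 and 60 minute course to find the plateau, then report loaded/(loaded + holo), including any multiply loaded species, from triplicates with fixed deconvolution settings. If larger modules stay messy, phosphopantetheine ejection gives a cleaner readout.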